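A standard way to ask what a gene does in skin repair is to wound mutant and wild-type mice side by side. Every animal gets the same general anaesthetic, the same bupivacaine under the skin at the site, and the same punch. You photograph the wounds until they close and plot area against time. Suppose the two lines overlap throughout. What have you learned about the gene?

You have learned that no difference was detectable under bupivacaine, and your results should say exactly that. Identical treatment cancels only when it affects both genotypes equally. This drug can delay early closure for days and bring wild types down to the same pace as mutants. A normal closure day offers no reassurance, because wounds can catch up.

To learn whether the gene is dispensable, you must also compare the genotypes without it. Run four concurrent groups, with each genotype randomised to drug or saline, and provide common alternative pain relief chosen with veterinary staff.

Normalise each wound to its initial size and take the trapezoidal area under its curve from day 0 to day 5. Using mice as your units, fit genotype, treatment and their interaction. The interaction, with its confidence interval, tells you how much the drug changes the genotype gap. Masking appears as a narrowed gap together with delayed wild types.

Findings differ among labs and the direct evidence is slim, so let your own saline groups decide.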